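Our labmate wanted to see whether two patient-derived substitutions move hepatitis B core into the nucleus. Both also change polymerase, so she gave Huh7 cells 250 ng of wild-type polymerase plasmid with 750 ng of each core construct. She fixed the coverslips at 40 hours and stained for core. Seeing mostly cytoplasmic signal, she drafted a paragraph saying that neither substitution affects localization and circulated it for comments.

Repeat the transfection with polymerase plasmid at less than one-fifth of the core plasmid mass. For her 1,000 ng total, 125 ng plus 875 ng would do. Extra polymerase tends to retain core in the cytoplasm, so her 1:3 mixture may have concealed the very shift she was seeking.

The suggested ratio rests on limited experience. She can check it by giving 875 ng of a known nuclear mutant 0, 30, 62.5 or 125 ng polymerase, balanced with empty vector, and choosing a lower dose if nuclear staining fades. Both patient variants should also be examined without added polymerase.

She needs her own wild-type reference as well, sampled at a few doses and times, since unmutated core can be nuclear early or at low levels. The final comparison should share one dose, time and antibody, with a blot showing similar expression.

She should then score about 500 positive cells per coded sample in three independent experiments and check any shift by fractionation. Her paragraph is justified only if the variants resemble wild type both with low polymerase and with none.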